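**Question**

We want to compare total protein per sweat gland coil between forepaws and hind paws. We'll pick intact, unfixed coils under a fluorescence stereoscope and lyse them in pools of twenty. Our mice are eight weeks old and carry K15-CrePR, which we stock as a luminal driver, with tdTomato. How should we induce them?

**Best answer**

Fixation dimming the reporter is a common fear, but your tissue is unfixed.

What caught my eye was "luminal driver". A marker validated at one stage can include other cells at another, and their properties then get assigned to the intended type. K15-CrePR can be luminal-specific on postnatal days 5–9 but mark myoepithelial cells as well in adults. Reports are mixed, so people tracing one layer should check by co-staining.

That error requires the label to decide which cell types get measured. Yours only helps you find coils, and both layers enter the tube whichever one glows.

So induce your adults as usual. About sixteen days of RU486 gives lasting coil labelling. Then pick your coils, and report protein per whole coil.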